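Simulations of shaken flasks are meant to predict how high liquid climbs the wall. If the model's rounded base meets its conical side at a slight kink, the wall is misplaced by less than a millimetre, but the crest can fall a centimetre too low, probably because the kink disturbs the flow.

Probes that indent cell nuclei are similarly sensitive. When a pyramidal tip withdraws, a dye reporting membrane tension can rise further, possibly because the tip drags membrane. With a sharpened cylinder, the signal holds or falls. The mechanisms differ, but in each case a minor feature of a boundary governs a major response.

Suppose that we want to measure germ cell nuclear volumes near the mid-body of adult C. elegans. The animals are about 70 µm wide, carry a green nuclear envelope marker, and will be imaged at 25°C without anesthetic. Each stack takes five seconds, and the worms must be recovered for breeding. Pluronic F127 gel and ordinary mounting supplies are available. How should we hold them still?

Any mount creates a boundary whose exact position is easy to neglect. The coverslip corresponds to the flask wall or probe tip, and the worm's movement to the crest or tension signal. We should therefore doubt that all snug mounts perform alike. One that is slightly loose could let nuclei travel between slices and yield false volumes.

Here the adjustment is to clearance rather than shape, and its size is known only from experience. Adults move about 120 µm per five seconds in uncompressed gel, and about 24 µm with 40 µm spacers. Reaching 1–2 µm requires flattening them to half their diameter or a little less.

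Mix 30 µm polystyrene beads into cold 30% w/v F127, giving a compression of 1 − 30/70, or 0.57. Press the coverslip onto one layer of beads within two minutes, let the gel set, and keep imaging to ten minutes. Not every laboratory obtains the same result, so first confirm stillness with a short time-lapse.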